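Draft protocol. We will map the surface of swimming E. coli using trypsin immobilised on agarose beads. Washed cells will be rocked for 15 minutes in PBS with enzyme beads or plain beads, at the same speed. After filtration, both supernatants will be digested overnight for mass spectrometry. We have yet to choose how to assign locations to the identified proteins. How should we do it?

Comments. Most readers will fear abrasion by the beads, but both tubes experience the same rocking with agarose.

What isn't necessarily matched is the background. An active treatment applied to living cells may alter how much unattached material is released or collected, so the untreated tube can understate it.

With Salmonella and soluble trypsin, exported FlgM can be seen after shaving yet be missing from a fully digested control. Since the reason is unknown, immobilising the enzyme can't be assumed to prevent this. Suspect it in your system too, where simple subtraction would put secreted proteins on the surface map. Detection with enzyme beads alone is insufficient to assign a location.

1. Use signal and anchor annotations and published localisation to label hits as anchored, secreted or cytoplasmic.
2. Then compare tubes, looking for FlgM to see whether the pattern occurs here.
3. Check whether secreted hits follow ribosomal proteins and elongation factor Tu, which would suggest lysis.
4. Describe enzyme-only secreted hits as recovered in a protease-dependent way, and leave them off the map without independent evidence.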